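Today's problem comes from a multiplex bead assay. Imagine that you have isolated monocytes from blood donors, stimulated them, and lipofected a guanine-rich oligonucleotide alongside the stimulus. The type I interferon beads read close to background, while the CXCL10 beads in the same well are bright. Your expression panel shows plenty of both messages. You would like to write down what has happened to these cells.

Those bright beads tempt you to write "healthy cells, selective inhibition." Yet CXCL10 can keep being translated while most protein synthesis, including interferon synthesis, stops. Sharing a well does not make it a valid control.

So look at the ribosomes. Compare your treatment with untreated cells and with stimulated cells given an equal mass of oligonucleotide whose terminal guanines are replaced by thymines. Measure viability too. At about eight hours, add 100 µg/ml cycloheximide and run cytosolic lysates on 10–50% sucrose gradients. If the polysome peaks at 254 nm collapse, the shutdown is global.

Then ask who escapes. Take four fractions, spike each equally with foreign RNA, extract, and run RT-qPCR. Compute 2^(Ct_spike − Ct_target) and express each fraction as a share of that transcript's total. Escape appears as CXCL10 moving heavier while IFNB1 moves lighter.

The direct translation evidence comes from THP-1 cells, with primary monocytes matching in secretion and mRNA. Check your donors' cells before you claim the mechanism.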